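In an oxygen-limited fermentor without urea, Corynebacterium lacking lactate dehydrogenase may reach only about half its parent's biomass. This looks like a built-in metabolic defect, yet adding urea restores growth, possibly by providing nitrogen or carbon dioxide that the mutant otherwise lacks.

Fecal bacteria can seem equally incapable. Incubated in their own diluted fecal liquid, they incorporate essentially none of a label for new DNA, probably because the liquid cannot sustain replication. An equal volume of rich broth restores labeling. In both examples, a limit of the medium is easily read as a property of the cells.

Consider a worked case.

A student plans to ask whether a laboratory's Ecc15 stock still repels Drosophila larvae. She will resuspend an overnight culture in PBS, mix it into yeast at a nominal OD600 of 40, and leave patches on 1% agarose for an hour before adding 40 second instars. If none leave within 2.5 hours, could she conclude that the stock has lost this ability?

She would be judging a capacity in one unverified nutritional setting, where cells that cannot act and cells that lack supplies give the same answer. Her stock corresponds to the fermentor mutant, and her paste to the natural-seeming fecal liquid. Fully effective Ecc15 also fails on agarose, so she might throw away a good stock.

The surface under the patch belongs to the treatment. Overnight Ecc15 apparently must resume metabolism to deter larvae, and waiting in yeast over agarose does not achieve this. She should rest 100 µL patches on LB agar for 30 minutes, alongside clean yeast and a proven Ecc15 stock. Only if larvae leave the proven stock and stay on hers should she suspect a loss.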